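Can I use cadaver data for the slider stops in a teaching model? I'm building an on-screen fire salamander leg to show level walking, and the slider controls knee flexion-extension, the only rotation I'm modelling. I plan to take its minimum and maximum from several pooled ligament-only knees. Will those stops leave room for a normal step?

Yes. The case that needs care is hip extension, where a walking fire salamander has read about 20° beyond pooled cadaver hips, and where you would check alignment before trusting a hard stop. Some combinations of knee rotations also stray slightly outside the cadaver range.

Your slider involves neither, because it controls knee flexion-extension alone. On that axis, both endpoints of level walking fall inside the pooled limits. Take the greatest flexion and the greatest extension across your knees, and use those two values as your stops without any extra margin.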